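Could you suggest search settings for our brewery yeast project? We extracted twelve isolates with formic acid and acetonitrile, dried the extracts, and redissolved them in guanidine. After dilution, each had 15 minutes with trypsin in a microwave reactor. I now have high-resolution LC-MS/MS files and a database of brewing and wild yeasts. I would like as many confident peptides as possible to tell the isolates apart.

The usual search allows two missed cleavages, which assumes that trypsin nearly finished its work. After your brief, hot digest, long, partly cut peptides may be the majority. That search never scores them, so its results cannot reveal the loss.

1. Plot neutral masses for every fragmented precursor, identified or not, using M = z × (m/z − 1.0073). Thorough digests fall mostly below 3,000 Da.
2. Start with five missed cleavages and a ceiling near 6,000 Da. Widen the length and charge limits to cover your precursors.
3. Search a few isolates at two, three, four and five, keeping a 1% false discovery rate and everything else fixed. Go higher if counts are still rising, then apply the smallest limit near the plateau to all twelve.
4. Confirm that the new peptides contain extra uncut sites and score well above decoys. Check charge assignments in some large isotope envelopes.

Similar bacterial preparations can give two to three times as many peptides. The evidence is narrow and may not transfer to yeast, so let your own searches decide.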